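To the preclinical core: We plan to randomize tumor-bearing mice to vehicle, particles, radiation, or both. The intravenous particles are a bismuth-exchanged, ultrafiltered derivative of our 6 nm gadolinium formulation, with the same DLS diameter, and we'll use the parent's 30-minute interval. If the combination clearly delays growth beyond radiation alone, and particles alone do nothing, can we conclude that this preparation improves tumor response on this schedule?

You are applying an established interval to a modified particle near the kidney's size limit. Such derivatives can remain in blood much longer despite unchanged DLS readings, probably because processing removes their smallest members. This misleads people who take the old interval to be the best or safest, or who credit a difference from the parent to the new metal.

Your particles may well circulate longer. But your claim involves no comparison with the parent, and says nothing about optimal timing or healthy tissue. However much is in the blood at 30 minutes, it is part of the treatment being tested, and your randomized controls measure that treatment's effect directly.

So yes, that result would support the conclusion as worded. Run the four groups as planned, and report the growth delay with the dose and interval used.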